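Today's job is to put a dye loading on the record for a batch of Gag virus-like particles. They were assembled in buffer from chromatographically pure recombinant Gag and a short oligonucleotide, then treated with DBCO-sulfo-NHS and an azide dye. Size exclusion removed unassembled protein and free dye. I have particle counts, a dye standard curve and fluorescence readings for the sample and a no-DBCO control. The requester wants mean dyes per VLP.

A bulk average can mislead when VLPs bud from cells, because extracellular vesicles purify with them and may take most of the dye. These particles were assembled from pure protein in buffer, so there is no vesicle population to account for, and the ordinary calculation applies. I will convert both readings to dye molecules per millilitre with the standard curve, divide each by its particle concentration and subtract the control value. That goes on the record as mean dyes per VLP, with its measurement uncertainty.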